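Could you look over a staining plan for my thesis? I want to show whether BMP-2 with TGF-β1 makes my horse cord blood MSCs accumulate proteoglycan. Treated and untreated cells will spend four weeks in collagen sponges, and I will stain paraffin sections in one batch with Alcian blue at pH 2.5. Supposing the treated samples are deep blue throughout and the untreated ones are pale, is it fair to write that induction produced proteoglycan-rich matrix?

Alcian blue binds glycosaminoglycans whether or not they have become part of a tissue, so its meaning depends on the specimen. Trouble arises when a blue monolayer is used to forecast cartilage formation. Horse cord matrix and cord blood MSCs both give convincing color on plastic, yet only the cord blood cells make abundant cartilage matrix in 3D.

Your cells will have spent four weeks in sponges, so your sections sample the 3D product itself. There is no step from flat culture to tissue for that error to enter. Staining such sections at pH 2.5 distinguishes matrix-rich from matrix-poor equine cord MSC constructs, which is the comparison you need.

Go ahead with your plan. Cut the sections, stain them in one batch, photograph both groups at the same settings and compare their intensity. With deep blue throughout the treated sponges and pale controls, write that BMP-2 with TGF-β1 induced your cord blood MSCs to produce proteoglycan-rich matrix, and show the two groups side by side in the figure.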